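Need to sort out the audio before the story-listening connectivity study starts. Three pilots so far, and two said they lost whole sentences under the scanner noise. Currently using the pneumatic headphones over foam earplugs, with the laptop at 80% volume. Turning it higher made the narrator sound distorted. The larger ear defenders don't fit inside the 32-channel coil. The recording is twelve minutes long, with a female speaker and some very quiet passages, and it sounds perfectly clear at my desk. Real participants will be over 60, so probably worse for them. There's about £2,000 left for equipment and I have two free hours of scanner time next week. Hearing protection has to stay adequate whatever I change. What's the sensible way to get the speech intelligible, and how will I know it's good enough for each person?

I'd compress the recording and switch to MRI-compatible insert earphones with foam tips that double as hearing protection. At present your earplugs muffle the story along with the scanner, especially the consonants, and turning it up overdrives the system. Sensimetrics S14s are a common choice and fit tight coils, but get a quote including an amplifier and tips, and try to borrow a pair for next week. Have your MR physicist confirm that attenuation is adequate for your sequence and set a maximum playback level. Never drill or loosen the plugs.

Fix the audio first, since it's free and the quiet passages are probably the missing sentences. In Audacity, cut below about 100 Hz, compress at around 3:1 or 4:1, raise any remaining quiet sentences, and limit peaks to about 3 dB below full scale. Apply the earphones' equalisation filters if supplied, or try a few decibels of boost at 2 to 4 kHz. Keep the laptop below distortion and set loudness at the amplifier.

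Spend the first scanner hour comparing setups with the real sequence running, and the second testing the winner on two or three people over 60. If inserts are unaffordable, try pneumatic ones on your existing system. If speech is still unclear, ask about a quieter EPI protocol with longer echo spacing, accepting more image distortion. I'd avoid sparse sampling, which costs time points and leaves bursts of noise over the story.

For each participant, do a quick audiogram beforehand, since hearing aids must come out. Then run the sequence for two minutes while adjusting the volume within your limit, using the same narrator reading other material. Play ten unfamiliar sentences at the level of the story's quietest passage, pausing the scanner for them to repeat each, and aim for at least 90% of keywords correct. If they fail, reseat the tips before raising the volume. Afterwards, collect comprehension answers and a listening effort rating, since effort itself can alter connectivity.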